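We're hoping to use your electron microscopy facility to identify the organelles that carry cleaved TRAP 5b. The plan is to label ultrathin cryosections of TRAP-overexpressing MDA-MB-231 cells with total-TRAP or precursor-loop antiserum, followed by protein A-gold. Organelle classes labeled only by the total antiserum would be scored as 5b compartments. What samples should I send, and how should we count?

Send mock-transfected cells as well, because they determine what your counts can mean. By immunofluorescence, the total antiserum stains vesicles in those cells that the loop antiserum misses, despite there being no 5b detectable by blot. It is unproven whether this carries over to gold-labeled sections, so begin by checking there.

1. Confirm on a reducing blot that the mock culture has precursor and no detectable 5b. Overexpressors given odanacatib won't serve, as they still contain cleaved TRAP.
2. Fix, section and label both cultures in parallel, keeping each antiserum's conditions the same across samples.
3. Sample fields systematically. For each organelle class and antiserum, divide gold counts by profile area and subtract the background density.
4. Check whether mock organelles take up the total label while lacking the loop label.

If mock labeling is strong enough to judge and only the overexpressors show that gap, score those compartments provisionally as 5b. If the mock sample shows it too, is too sparsely labeled, or is omitted, report total-TRAP labeling without specifying an isoform.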